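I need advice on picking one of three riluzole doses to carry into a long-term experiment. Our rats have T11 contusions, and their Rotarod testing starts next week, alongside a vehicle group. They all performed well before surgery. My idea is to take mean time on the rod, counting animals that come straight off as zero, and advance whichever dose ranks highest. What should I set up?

Record effort separately from time, or your winner may just be the group with the most willing rats. Up to about half may refuse, so chance imbalances can reorder doses. Decide now that forepaw grasping with effort counts as trying, and have blinded raters cross-check this unvalidated rule on video. Score unsuccessful efforts as 0 s, and leave the time blank if a rat still refuses after two retries. Rank doses on attempted trials, showing refusal counts. Then rank again with refusals as zeros, since sedation or impairment could cause them. If the rankings disagree, rely on open-field scores.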